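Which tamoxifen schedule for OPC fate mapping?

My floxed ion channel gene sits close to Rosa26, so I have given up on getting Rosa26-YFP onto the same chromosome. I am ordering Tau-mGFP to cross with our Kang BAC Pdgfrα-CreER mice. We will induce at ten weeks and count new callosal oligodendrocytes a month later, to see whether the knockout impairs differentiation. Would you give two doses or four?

I would change the driver before choosing a schedule. Although Kang is specific with Rosa26-YFP, with Tau-mGFP it can produce so much apparently nonspecific GFP that individual cells cannot be identified at either one week or one month. Even dropping to one injection is unlikely to help.

Order the Rivers Pdgfrα-CreERT2 line, checking its origin because the names are so similar. The warning rests on limited evidence and the cause is unknown, so stain pilot animals for GFP and PDGFRα on days 7 and 30, alongside vehicle and Cre-negative controls. Breed cohorts only if you can resolve single cells.

Score green cells as OPCs if PDGFRα-positive, premyelinating if PDGFRα-negative without internodes, and myelinating if they have internodes. Both genotypes should have the same fraction of OPCs labeled.

Rivers recombines only about half of OPCs, which can hide a phenotype, so measure channel loss independently of GFP. Then confirm in Kang mice lacking Tau-mGFP. Supply 0.2 mg/mL EdU in drinking water from day 7 for about 24 days, verify that nearly all OPCs incorporate it, and compare EdU-positive, CC1-positive cell densities.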